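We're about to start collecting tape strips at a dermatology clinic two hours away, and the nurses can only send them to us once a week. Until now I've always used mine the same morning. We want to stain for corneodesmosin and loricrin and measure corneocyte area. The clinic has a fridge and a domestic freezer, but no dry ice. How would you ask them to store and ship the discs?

I'd have them freeze the discs dry and unfixed on the day of collection, then send the weekly batch on frozen gel packs. Corneocytes are robust, and a week at about minus 20 °C should be fine for area and loricrin. Corneodesmosin is the main reason to freeze, since stratum corneum proteases can degrade it.

Give the nurses prelabelled, lidded dishes to hold each disc sticky side up, anchored with double-sided tape, with nothing touching the sample. Have them record the site, strip number and date, then seal the dishes in a zip bag with silica gel. An insulated box at the back of the freezer will buffer any defrost cycles.

Use a same-day courier and a cool box, early in the week. On arrival, move the discs to your freezer, ideally at minus 80 °C. Before staining, let each bag reach room temperature unopened, because condensation can swell the cells. If they can't be kept frozen in transit, two hours cool and dry is a reasonable fallback.

Before the first patient, halve a few volunteer discs. Stain one half fresh and put the other through the full routine, then compare using identical imaging settings. If corneodesmosin fades, try fixing before storage. Freeze your study controls the same way as the patient samples.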